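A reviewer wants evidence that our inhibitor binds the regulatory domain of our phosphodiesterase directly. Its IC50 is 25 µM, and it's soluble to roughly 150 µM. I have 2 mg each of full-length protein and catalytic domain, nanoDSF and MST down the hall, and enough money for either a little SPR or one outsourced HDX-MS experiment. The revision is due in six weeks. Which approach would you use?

I'd spend the money on HDX-MS of the full-length protein with and without inhibitor, because it addresses where binding occurs. Book now and request about 125 µM compound during labeling, with matched DMSO. That gives roughly 80% occupancy if the Kd is near the IC50. Have them check regulatory domain coverage first.

Meanwhile, compare both constructs by MST, titrating down from 150 µM, with nanoDSF as a quick cross-check. A 1 to 2°C shift in only the full-length protein can reflect detergent-like sticking. Detergent shifts vary in size and direction between proteins, so check both constructs with CHAPS at the inhibitor's concentration. Include a known active-site inhibitor to show that the catalytic construct can bind. HDX protection alone could be allosteric, but together with saturable binding only to full-length protein, it makes a good case. Compare their IC50s too.

Choose SPR if HDX can't deliver within a month, ideally adding the isolated regulatory domain, though solubility will limit saturation.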